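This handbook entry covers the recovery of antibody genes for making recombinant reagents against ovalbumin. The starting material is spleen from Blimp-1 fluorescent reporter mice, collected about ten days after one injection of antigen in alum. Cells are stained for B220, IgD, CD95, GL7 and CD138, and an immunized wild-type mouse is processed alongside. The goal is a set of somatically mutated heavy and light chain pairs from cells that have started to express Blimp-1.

The usual practice is to take reporter-positive cells from a GL7-positive germinal center gate. This leaves mutated cells behind, apparently because GL7 is lost during plasma cell differentiation.

1. Draw a B220-positive, IgD-low, CD95-positive parent gate with no GL7 limit, so that later stages remain visible.
2. Plot the reporter against GL7. Place the detection threshold using wild-type germinal center cells, which show the relevant autofluorescence.
3. Separate dim from bright signal. CD138 is a useful guide because it occurs chiefly on bright cells.
4. Collect the GL7-positive dim, GL7-positive bright and GL7-low or negative bright fractions. Expect all three to be mutated about as much as ordinary germinal center cells. The third is the one that standard gating loses.
5. Reject GL7-negative dim cells. They are mainly germline, which is why simply omitting GL7 does not work.
6. Reject conventional B220-intermediate, CD138-positive plasma cells, since most are still unmutated. Do not exclude on CD138 alone or by light and dark zone markers, as either would remove wanted cells.
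7. Index-sort directly for PCR. Recorded B220, CD95 and CD138 levels help resolve the plasma cell border, and feeder culture would lose nearly all bright cells.
8. Sequence a few cells from every fraction, rejected ones included, because retained cells cannot expose an omission. Add follicular B cells to measure error and reporter-negative germinal center cells as a mutated standard.
9. Use in-frame sequences without premature stops, scoring bases of quality 30 or higher. Mutation load is 100 times germline mismatches divided by bases assessed. Accept fractions in which most cells are above background.
10. Test the expressed antibodies for ovalbumin binding, since mutation does not establish specificity.

These gates derive from sparse evidence with a GFP knock-in and sheep red cells, so complete steps 8 and 9 before scaling up. Repeat them for later or boosted responses, when conventional plasma cells may be well mutated.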